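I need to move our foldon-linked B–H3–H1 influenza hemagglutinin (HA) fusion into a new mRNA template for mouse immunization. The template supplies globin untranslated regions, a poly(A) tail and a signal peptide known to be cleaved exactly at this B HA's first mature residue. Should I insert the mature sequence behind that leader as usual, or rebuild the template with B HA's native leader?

This puts foreign sequence ahead of a position-sensitive domain. A lasting attachment can impair such a domain, perhaps by denying it a free end for folding. With B HA, an upstream antigen lowers hemagglutination inhibition titers even across foldons and long linkers.

But that involves something remaining attached. This leader is removed on entry into the endoplasmic reticulum and leaves no extra residues, so both routes yield the same mature sequence.

B HA belongs directly after the signal peptide, with other antigens toward the C-terminus, and the standard insertion already puts it there. I'll use the template as supplied, keep the B, H3, H1 order, and proceed normally.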